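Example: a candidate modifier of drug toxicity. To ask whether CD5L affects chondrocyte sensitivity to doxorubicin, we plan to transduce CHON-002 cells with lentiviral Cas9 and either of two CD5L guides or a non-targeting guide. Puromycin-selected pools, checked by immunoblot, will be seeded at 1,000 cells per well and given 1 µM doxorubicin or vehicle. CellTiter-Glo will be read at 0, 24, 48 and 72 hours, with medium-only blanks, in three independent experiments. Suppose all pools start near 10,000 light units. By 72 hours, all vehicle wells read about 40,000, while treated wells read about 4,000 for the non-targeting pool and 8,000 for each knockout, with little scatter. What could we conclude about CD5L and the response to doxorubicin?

The first concern is that editing or selection could change baseline growth, so that a difference in cell number passes for a difference in drug response. To explain a twofold gap, the knockouts would need to start with about twice the signal or expand substantially faster. Slower proliferation could also protect them against a topoisomerase II poison. However, all pools start near 10,000 units and reach about 40,000 in vehicle, or two doublings in 72 hours. A shared plateau could hide a growth difference, but that is unlikely after so little expansion from 1,000 cells, and the intermediate readings would reveal it. Baseline growth therefore does not explain the result.

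A second possibility is an effect of the editing itself, since targeting guides cut DNA and the non-targeting guide does not. Two different guides giving the same result make an off-target gene unlikely. The damage response to cutting a single locus is generally transient, and pools avoid the quirks of individual clones. With vehicle growth unchanged, there is little reason to expect a lasting effect large enough to double the treated signal.

Finally, CellTiter-Glo measures ATP, and cells arrested by doxorubicin can enlarge and contain more of it. All pools receive the same drug, so this would matter only if the knockouts responded differently, which would itself be an effect of CD5L loss. It limits how literally the signal can be converted into cell counts, but leaves the comparison intact.

The results would support the conclusion that loss of CD5L makes CHON-002 cells less sensitive to 1 µM doxorubicin over 72 hours, implying that CD5L contributes to their sensitivity. The knockouts retain about 20% of the vehicle signal, against 10% for the control. Protection is partial, because both finish below their starting values, at 80% and 40% respectively. This is a twofold difference in viability signal at one dose, and does not specify an IC50 shift or a mechanism.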